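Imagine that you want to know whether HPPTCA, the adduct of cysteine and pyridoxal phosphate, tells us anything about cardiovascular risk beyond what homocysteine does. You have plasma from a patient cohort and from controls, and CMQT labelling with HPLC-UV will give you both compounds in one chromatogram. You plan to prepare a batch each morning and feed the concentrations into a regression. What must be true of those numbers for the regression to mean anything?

They must be independent of where each vial sat in the queue, and if you inject straight after preparation, they won't be. In CMQT-treated human plasma, the HPPTCA peak goes on climbing for roughly five hours after the protein is precipitated with acid.

Think about what that does to your model. The calibrators run first, while their response is still small, so later samples come out too high. If controls run ahead of patients, you can manufacture an association with disease. Shuffle the order and you still have noise that could bury a real one. Meanwhile the ordinary aminothiols, which are labelled within minutes, look perfectly respectable.

Why the delay? HPPTCA carries its sulfur in a ring. Probably the acid opens that ring and spare CMQT captures the sulfur, though the reaction may just be slow regardless of acid.

So label for five minutes at pH 7.4, add the acid, and give patients, controls and calibrators five hours at room temperature before centrifuging. The signal is then steady for at least two days. Fit your regression to concentrations measured on that plateau.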